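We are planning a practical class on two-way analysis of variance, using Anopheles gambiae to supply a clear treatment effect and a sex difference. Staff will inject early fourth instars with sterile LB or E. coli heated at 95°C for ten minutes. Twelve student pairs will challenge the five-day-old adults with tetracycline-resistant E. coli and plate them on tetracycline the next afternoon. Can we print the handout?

One step bothers me: you are relying on a brief exposure to perishable material to make a difference much later. Where a defence stays raised only while something provokes it, removal of that material lets treated animals drift back towards the controls.

Heating kills your bacteria, and the remains are probably gone before the adults are challenged. Your students would be likely to find higher loads in males but no treatment effect, and would blame their pipetting or decide that nothing passes from larva to adult.

Change the treatment before printing. Larval injection of heat-killed E. coli gives essentially no adult protection. With live E. coli, expect loads about 60% lower in females and 80% lower in males. Undegradable microspheres give around 60%, so the stimulus apparently needs to last but need not be alive.

Have staff inject 69 nL of a fresh, tetracycline-sensitive laboratory strain at an OD600 near 5, checking by plating that this delivers about 34,000 colony-forming units. Your selective plates will exclude its survivors. Keep the LB and heated groups for comparison, and add untreated larvae and 1 µm carboxylate-modified beads at 0.2% solids in PBS. Since mosquito colonies may differ, rehearse before term with at least ten adults per treatment and sex.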